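Watch well-fed Syrian hamsters through a month of cold, short days, and you might decide that they cannot hibernate. They can, but food shortage is a strong trigger, and without it they take months.

You could misjudge the tumour suppressor p53 just as easily. Engineered breast cells bathed in growth supplements form colonies despite it. Withhold the supplements for three days and its restraint becomes visible, possibly because the cells are now stressed. In both cases, plenty hides what the system can do.

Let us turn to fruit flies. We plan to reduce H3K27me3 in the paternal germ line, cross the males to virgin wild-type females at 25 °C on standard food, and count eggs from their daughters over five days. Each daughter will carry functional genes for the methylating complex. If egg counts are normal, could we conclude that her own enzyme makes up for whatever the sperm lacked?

We would be explaining an absence seen under just one easy regime. A dependence often stays silent until something else pushes the system near its limit. Robust mothers and routine rearing may be our equivalents of abundant food and supplements, leading us to understate the paternal contribution and credit a rescue that we never tested.

For flies this is conjecture, but worms give us grounds to check. In C. elegans, sterility from sperm without this mark is reported, on sparse evidence, to need mes-3/+; fem-2(ts) mothers. The working conditions are feminization at 24 °C and offspring rearing at 15 °C. Even the mutation that prevents selfing thus contributes, by an unknown route, and most offspring with a functional mes-3 copy are still sterile. So repeat the fly cross with mothers heterozygous for a component of the complex, include normally marked sperm, and vary temperature separately. Question maternal background and temperature before claiming zygotic rescue.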